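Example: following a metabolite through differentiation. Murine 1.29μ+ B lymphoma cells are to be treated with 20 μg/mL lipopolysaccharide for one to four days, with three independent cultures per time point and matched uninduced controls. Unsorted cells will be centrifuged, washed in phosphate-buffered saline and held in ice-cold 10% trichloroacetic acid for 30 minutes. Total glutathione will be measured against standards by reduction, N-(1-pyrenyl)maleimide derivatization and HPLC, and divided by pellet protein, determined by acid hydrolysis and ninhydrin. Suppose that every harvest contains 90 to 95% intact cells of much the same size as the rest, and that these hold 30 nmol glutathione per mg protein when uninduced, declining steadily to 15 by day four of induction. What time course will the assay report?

I first wonder about the damaged cells, since they can lose glutathione while still contributing protein to the pellet. At worst they keep all their protein and none of their glutathione. Being similar in size and only 5 to 10% of each harvest, they would then lower the result by 5 to 10%. To mimic a halving, they would have to make up about half of the day-four sample. Even a drift from 95% to 90% intact produces only about a 5% apparent fall.

I also consider oxidation during washing and the 30 minutes in acid. Cold trichloroacetic acid stops enzymatic breakdown, and the reduction step recovers any GSSG that forms. Protein-bound glutathione stays in the pellet, but it is normally only a few percent of the total or less, too little to alter the trend.

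I therefore expect the assay to report a steady, roughly twofold decline, from about 27 to 30 nmol/mg in uninduced cells to about 13.5 to 15 nmol/mg on day four, with the matched controls staying near their starting value. That faithfully reflects the fall in glutathione per milligram of protein in the intact cells.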